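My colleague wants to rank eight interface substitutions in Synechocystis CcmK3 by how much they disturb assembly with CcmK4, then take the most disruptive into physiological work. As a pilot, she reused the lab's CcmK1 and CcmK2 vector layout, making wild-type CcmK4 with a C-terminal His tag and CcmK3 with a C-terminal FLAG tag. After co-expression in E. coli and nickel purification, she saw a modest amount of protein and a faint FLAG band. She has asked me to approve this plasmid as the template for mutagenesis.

A co-purification band reflects the placement of the tags as well as the proteins' ability to assemble, and this layout underreports CcmK3 with CcmK4. C-terminally tagged CcmK4 gives multiple bands that suggest proteolysis, and less of it is recovered when CcmK3 is present. Tagging both partners at the same end also weakens the signal. If wild type is already faint, mild and severe mutants will both look blank, and no ranking will be possible. I would rebuild the template before making any substitutions.

1. Move His to the N-terminus of CcmK4 and leave FLAG on the C-terminus of CcmK3. This is the change that matters most. Keep CcmK4 as the bait, since exchanging the two tags at those termini recovers less protein.
2. Give each gene its own T7 promoter and terminator. Grow at 37°C and induce with 0.2 mM IPTG for three to four hours.
3. Alongside it, co-express His-tagged and FLAG-tagged CcmK4 to show the signal from efficient mixing. Include the pilot plasmid too. The advantage of the new layout rests on qualitative blots, mostly with four-histidine tags, and this lets her check it directly.
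4. Inspect the stained gel and blot. She should see mostly intact CcmK4 and a clear FLAG band below the control's intensity. That is normal, because the eluate contains pure CcmK4 hexamers plus mixed ones that mostly hold a single CcmK3. The similar monomer masses mean a doublet may not appear.
5. Make the substitutions in this parent, and run wild type and the control on every blot.
6. Verify bait recovery before scoring each mutant. An aggregating CcmK3 variant can drag down CcmK4 recovery, and a lane without bait cannot show a disrupted interface.

If she extends the work to another species, she should compare all four tag placements against the bait-only mixing control first. Her ranking will describe association in E. coli, so incorporation into native shells will need separate evidence.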